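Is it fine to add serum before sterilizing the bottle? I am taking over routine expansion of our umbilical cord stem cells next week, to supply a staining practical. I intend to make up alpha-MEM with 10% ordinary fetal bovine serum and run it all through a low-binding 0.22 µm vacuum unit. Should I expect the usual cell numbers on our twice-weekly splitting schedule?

Put the complete medium through that unit, serum included, and expect normal growth. Filtering becomes a concern when people remove vesicles from serum with a 100 kDa membrane. That takes out most of the protein, and cord stem cells multiply more slowly in the resulting serum even at 10%. Your 0.22 µm pores are far larger and let serum proteins through, so the medium remains as nourishing as your cells need. Seed at your normal density, count when you passage, and keep the twice-weekly schedule.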